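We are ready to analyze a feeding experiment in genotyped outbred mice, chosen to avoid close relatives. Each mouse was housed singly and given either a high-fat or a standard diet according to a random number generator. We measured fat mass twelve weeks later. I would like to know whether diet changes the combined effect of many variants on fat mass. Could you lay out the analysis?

The first thing to settle is whether the outcome could have shaped the exposure. Had the mice chosen their food, fat intake would be a heritable behavior, and adiposity might modify the genetic effects on it. An interaction with measured intake could then really run backward, and you would need an intake polygenic score in the product and tests both ways. Here a random number set each diet, so the ordinary analysis is right.

1. Divide the animals 80:20 into discovery and target sets, and standardize fat mass.
2. For each variant G in discovery, fit fat mass ~ G + diet + G×diet + covariates, including sex and batch.
3. In the target animals, weight dosages by the G coefficients to get S_add and by the G×diet coefficients to get S_int. Standardize both.
4. Fit fat mass ~ S_add + diet + S_int + S_int×diet + covariates, using the assigned diet.
5. Test the product with robust standard errors, since fat mass may vary more on the richer food.

A significant positive coefficient supports diet modifying polygenic effects on fat mass.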